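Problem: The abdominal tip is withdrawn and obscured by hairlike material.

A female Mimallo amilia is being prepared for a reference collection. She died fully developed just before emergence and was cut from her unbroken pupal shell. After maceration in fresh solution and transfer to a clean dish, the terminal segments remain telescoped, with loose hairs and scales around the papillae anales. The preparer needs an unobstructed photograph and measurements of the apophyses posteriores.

Likely cause: The material is the moth's own covering, loosened during maceration. A retracted tip is normal.

What to consider: Loose setae deserve special care when a mimallonid female could have mated. They may have come from the male and lodged in pouches beside the papillae anales, from which extension can expel most of them. Such a specimen is photographed before it is disturbed, and its pouch contents are kept. This female, however, was still enclosed in her pupal shell. She cannot have mated, so there is no male material to preserve and no need for extra images or collection vials.

Remedy: Clean and extend as usual.

1. Sweep off the hairs and scales with a fine brush in water or dilute ethanol.
2. Stroke the soft segments rearward until they are extended, working gently because the cuticle may be delicate.
3. Rinse away remaining tissue and apply a light stain.
4. Photograph the preparation submerged, with a scale bar, and measure the apophyses while they lie level.
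5. Transfer it to a labeled vial of glycerol.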